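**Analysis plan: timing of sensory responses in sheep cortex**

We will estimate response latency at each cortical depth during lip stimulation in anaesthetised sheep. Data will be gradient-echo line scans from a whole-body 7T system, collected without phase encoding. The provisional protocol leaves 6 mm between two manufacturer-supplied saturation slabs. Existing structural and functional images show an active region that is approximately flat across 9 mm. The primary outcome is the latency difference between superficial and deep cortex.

Line width will be measured before any latency is interpreted. Thick slabs suppress incompletely near their edges, so a 6 mm gap may admit curved cortex beyond the target and blur differences between depths.

We will acquire phase-encoded images at functional timing, including one without saturation. Slabs of thickness T will be centred at ±(T + G)/2, with the gap G decreasing from +7 mm. Negative values, meaning overlap, will be tried only while sufficient centre signal persists, because narrowing also saturates the line. Whether overlap is needed varies between systems, and typical human widths of 6–9 mm may not transfer to sheep.

Ten averaged cross-line profiles will provide full width at half maximum (FWHM), centre signal retention, and the proportions of signal outside both the FWHM and the intended 6 mm. We will adopt and report the smallest measured width with adequate temporal SNR. Each session will include checks of width, centring and fat.

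If no usable line fits the flat region, we will implement thin, sharp inner bands with thick outer bands, aiming for about 4 mm.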